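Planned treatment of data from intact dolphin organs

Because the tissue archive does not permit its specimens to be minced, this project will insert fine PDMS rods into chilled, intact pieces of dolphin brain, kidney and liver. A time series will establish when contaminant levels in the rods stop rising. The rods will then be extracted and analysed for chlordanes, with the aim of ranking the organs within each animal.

Correct every rod by its own weight gain, because absorbed lipid brings extra chlordanes into the extract. Obtain its starting mass m by microbalance, then wipe, rinse, dry and reweigh it after exposure to find the fractional gain f. Divide the blank-corrected amount by m(1 + Kf), taking K as the compound's lipid/PDMS partition coefficient (roughly 23 if unknown).

Shared or fat-scaled factors are unsuitable, since organs can differ twofold or more, with brain giving about half the gain of kidney despite being fattier. That ratio is provisional, particularly for rods, so check it using duplicates and blanks.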